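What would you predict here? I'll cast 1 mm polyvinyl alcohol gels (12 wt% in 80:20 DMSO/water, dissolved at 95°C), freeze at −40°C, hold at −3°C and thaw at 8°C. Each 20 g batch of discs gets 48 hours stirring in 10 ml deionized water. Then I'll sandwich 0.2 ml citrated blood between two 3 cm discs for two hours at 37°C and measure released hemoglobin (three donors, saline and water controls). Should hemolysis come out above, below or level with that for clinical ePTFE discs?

Clean PVA hydrogel and ePTFE are both normally gentle on red cells, so the comparison depends on what remains in your gel after washing. A 20 g batch contains 2.4 g of PVA and 17.6 g of solvent, of which about 14 g is DMSO. Adding 10 ml of water gives about 28 g of liquid in total. With no water changes, the liquid inside the discs will therefore still be roughly 50% DMSO by weight at equilibrium, however long you stir.

Your assay then barely dilutes it. Two discs, each 3 cm across and 1 mm thick, total about 1.4 ml, against 0.2 ml of blood. DMSO diffuses through a millimetre of gel on a timescale of tens of minutes, so over two hours the blood should approach roughly 40–45% DMSO. That is several molar, enough to impose a severe initial osmotic shock and damage red cell membranes directly at 37°C. Some solvent loss as the gels shrink would not bring it near a harmless level, and your saline and water controls would look normal throughout.

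That much DMSO could also denature some hemoglobin, and some may be retained in the gel, making the measured release an underestimate. Those losses would have to be nearly complete to bring the reading down to the ePTFE level, which is unlikely.

I predict hemolysis well above that for ePTFE, caused by residual DMSO. To test the PVA itself, wash each batch in around a litre of water with several changes over the 48 hours, and confirm by osmolality or a DMSO assay that a final small-volume soak is clean. Then equilibrate the discs in isotonic saline, since water-filled gels would also lyse this small volume of blood. After that, I would expect low hemolysis, about level with ePTFE.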